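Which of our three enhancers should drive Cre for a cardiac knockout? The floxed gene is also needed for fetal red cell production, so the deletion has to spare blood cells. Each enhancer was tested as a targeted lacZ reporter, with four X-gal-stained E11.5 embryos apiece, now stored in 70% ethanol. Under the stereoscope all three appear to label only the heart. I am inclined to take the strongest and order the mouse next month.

A heart-only score arises when someone looks at an intact embryo and notices blue nowhere else. At E11.5, however, the liver is packed with developing red cells and sits right beneath the heart. Its colour and position probably explain why staining there can be missed even when the pattern seems obvious. An enhancer active in liver erythroblasts could delete your gene in exactly the cells you must spare, so section all three candidates before ordering.

Begin by photographing every embryo and recording heart and liver individually. For now, each negative liver is "not detected in whole mount".

Next, embed at least two independent embryos per enhancer and a stained nontransgenic control. Make sure the technician knows that xylene must be left out, because it can dissolve the reaction product and make an unsuitable driver look clean. Transfer the embryos at 20-minute intervals through 80% ethanol, 95% ethanol, three lots of absolute ethanol, and 50:50, 80:20, 90:10 and 100:0 paraffin:alcohol. As a precaution, dewax and mount without xylene also.

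Collect 5 µm sections containing both organs. Search for blue under bright field with no counterstain, and identify the cells using haematoxylin and eosin. Pay particular attention to the round, darkly staining erythroblasts within sinusoids. Liver signal should be intracellular, present on at least two sections and distinguishable from the control. If the heart has lost its colour, a blank liver tells you nothing.

For targeted reporters, two independent embryos should agree. Cut the remaining ones if a new domain appears, and record positive/scorable counts with the method.

Choose the strongest cardiac enhancer among those whose sectioned livers are negative. All three may pass, as the evidence is too thin to say how often liver activity is hidden. Finally, check the finished Cre line with a recombination reporter, because one stage of lacZ staining cannot exclude activity earlier or later.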